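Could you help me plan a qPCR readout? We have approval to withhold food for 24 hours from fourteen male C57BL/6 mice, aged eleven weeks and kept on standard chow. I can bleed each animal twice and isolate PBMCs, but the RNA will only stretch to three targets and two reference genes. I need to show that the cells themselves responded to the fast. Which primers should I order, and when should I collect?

People tend to order Cpt1a, Slc25a20 and Plin2, because these PPARα targets rise in fasting human PBMCs. In your mice, expect no clear rise in the first two and a drop in Plin2, even if everything works.

Spend your three slots on Srebf1, Insig1 and Scd1. Lower insulin turns down SREBP-1-driven lipid synthesis, so all three should decline.

Take the fed sample two hours after lights-on, because mice that are already partly fasted can mask the decline. Take the fasted sample at the same hour about a week later.

Subtract the mean reference Ct from each target Ct, then subtract each animal's fed value from its fasted value to get ΔΔCt. Look for 2^(−ΔΔCt) below one across the cohort. Back this up with lower glucose and insulin, about 1 mM β-hydroxybutyrate and around 13% weight loss.

The supporting evidence is narrow, and other groups have had mixed results. Pilot a few animals to check the direction, the size of the change and whether fed expression is comfortably detectable.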